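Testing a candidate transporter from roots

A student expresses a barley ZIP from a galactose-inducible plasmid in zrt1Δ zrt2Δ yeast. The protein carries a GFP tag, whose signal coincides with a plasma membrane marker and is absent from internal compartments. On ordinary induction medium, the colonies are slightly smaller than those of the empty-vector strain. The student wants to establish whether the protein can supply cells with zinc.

Reduced growth calls for special handling when a ZIP resides in the ER or Golgi. Such a protein can apparently slow even this mutant by releasing luminal zinc into the cytosol, and rescue by the cell-permeable chelator TPEN is then the most informative test. The barley protein, however, is at the cell surface, where it has no luminal store to release. Ordinary low-zinc complementation is the right assay.

1. Prepare three strains in the same mutant background, carrying the candidate, the empty vector or a known uptake transporter such as yeast ZRT1. The last shows whether the conditions permit rescue.
2. Grow several independent transformants of each in selective medium with enough zinc to keep them healthy. Wash the cells to reduce zinc carryover.
3. Pour selective galactose plates made zinc-limiting with EDTA, which mainly restricts external metal. A common starting point is 1 mM EDTA with a series of ZnCl₂ additions up to several hundred micromolar. Also pour zinc-replete galactose plates and a matching glucose set.
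4. Adjust the suspensions to the same optical density, make tenfold serial dilutions, and spot 5 µL of each. Put all three strains on every plate.
5. Incubate at 30 °C for three to five days, and photograph the plates together.
6. Find a zinc level at which the positive control grows and the vector strain barely does. Score the candidate there.

Better growth than the vector under zinc limitation, dependent on induction, supports zinc uptake. The slightly smaller colonies on ordinary medium should be recorded, but a modest cost is common when a membrane protein is overexpressed and does not invalidate the comparison. Failure to complement is less conclusive, because a foreign or tagged protein may work poorly in yeast. In that event, repeat the assay with an untagged construct.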